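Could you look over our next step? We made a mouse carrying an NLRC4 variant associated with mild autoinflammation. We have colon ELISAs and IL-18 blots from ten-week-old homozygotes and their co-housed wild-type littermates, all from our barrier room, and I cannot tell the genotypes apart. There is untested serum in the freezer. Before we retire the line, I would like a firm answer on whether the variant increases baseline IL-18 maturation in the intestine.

Keep the line, and compare the genotypes germ-free. Normal gut bacteria induce enough IL-18 to conceal a slightly overactive inflammasome, and co-housing simply gives both genotypes the same high background. Without microbes, wild-type intestinal IL-18 nearly disappears, whereas IL-18 driven by the mutation can remain. Your present result is therefore inconclusive.

1. Test the frozen serum for IL-18. It can differ even in specific-pathogen-free (SPF) mice, which would strengthen your case for rederivation.
2. Ask a gnotobiotic facility to transfer heterozygous embryos into germ-free foster mothers. Budget several months, including breeding.
3. Intercross the heterozygous offspring. Hold the resulting homozygous and wild-type littermates in isolators until harvest, verifying sterility by culture and 16S PCR.
4. Form four groups matched for age and sex, with each genotype both germ-free and SPF. Use your pilot variance to choose numbers. The SPF groups matter because a phenotype that needs microbial ligands could vanish in isolators.
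5. Take serum, then flush, weigh and snap-freeze whole ileum and colon. Epithelial preparations may show only precursor.
6. Run all groups together and express IL-18 per milligram of tissue or protein. Confirm that germ-free wild types fall far below SPF wild types.
7. Blot one animal per lane. Claim increased maturation only if the 18 kDa band is stronger, because extra 24 kDa precursor can also raise an ELISA reading.
8. For each segment, calculate (mutant − wild type) in germ-free mice minus (mutant − wild type) in SPF mice. Test this as the genotype-by-housing interaction. A clearly positive value supports masking.

The approach rests on one homozygous line, and masking remains the likely explanation rather than a proven one, so steps 6 and 8 are your own test of it. Antibiotics are an incomplete, unvalidated substitute, and stimulation may drive both genotypes equally. Even a positive result leaves caspase-1 dependence, the cellular source and disease relevance open.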